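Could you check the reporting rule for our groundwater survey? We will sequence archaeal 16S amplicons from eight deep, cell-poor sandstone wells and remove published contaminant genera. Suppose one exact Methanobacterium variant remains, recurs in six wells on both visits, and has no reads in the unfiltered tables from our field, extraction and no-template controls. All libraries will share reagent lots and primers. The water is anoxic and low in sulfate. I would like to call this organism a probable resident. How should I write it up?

That description would be justified, and you can prepare the report as usual.

Such claims go wrong when their only support is that a methanogen survived list filtering and suits the water. Methanogen sequences do occur in extraction blanks, and a list retains everything it does not name. Had your controls been missing, unable to detect archaea, or comparably rich in this variant, you would have had to leave its origin open.

Your controls share the samples' reagent lots and archaeal primers, cover both field and laboratory handling, and are compared at the level of exact variants before filtering. In the outcome you describe, the necessary evidence is already there.

Give the variant's raw counts by well and visit, with the control counts in the same table. State the primers and lots in the methods, and say whether percentages were calculated before or after filtering. Present the anoxia and low sulfate as ecological context. If the counts come out as you suppose, go ahead and call the Methanobacterium variant a probable resident.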